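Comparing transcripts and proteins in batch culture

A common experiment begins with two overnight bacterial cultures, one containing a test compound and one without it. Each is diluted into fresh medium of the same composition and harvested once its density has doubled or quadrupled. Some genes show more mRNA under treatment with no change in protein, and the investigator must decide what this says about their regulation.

Divide starting density by harvest density to find the inherited share of biomass, here 25–50%. Transcripts reflect the present, but stable proteins partly reflect the overnight. Metabolites in an untreated overnight can induce the compound's target genes, sometimes more strongly than in a treated overnight that has destroyed the compound. Inherited control protein can thus conceal induction, even with matched media and no classic stationary-phase genes involved.

Because support for this mechanism is indirect, assay both inocula and sample again after extensive exponential growth. Favor post-transcriptional regulation if inoculum levels cannot explain the gap or it persists.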